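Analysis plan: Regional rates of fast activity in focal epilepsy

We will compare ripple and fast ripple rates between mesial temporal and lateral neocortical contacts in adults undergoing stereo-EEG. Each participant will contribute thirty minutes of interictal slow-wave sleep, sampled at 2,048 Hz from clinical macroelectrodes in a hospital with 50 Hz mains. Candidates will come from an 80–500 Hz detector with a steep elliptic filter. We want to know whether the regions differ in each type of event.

The detector's lower edge, 80 Hz, is also the boundary that defines a ripple, and passing the filter does not prove that an event peaks above it. In both regions during slow-wave sleep, about a fifth of pooled accepted events peak lower in the unfiltered signal, despite steep filtering and spike rejection. We will therefore assign bands from unfiltered data.

For each candidate, we will compute the Stockwell transform of the surrounding second of raw signal and extract the power spectrum at the maximum of the filtered trace's Hilbert envelope. The peak search will span 60–500 Hz. This floor exposes lower peaks while avoiding mains hum. Values at exactly 60 Hz will be flagged as possibly lying lower.

Next, we will locate the trough between 40 Hz and the peak, and the nearest local maximum below that trough. Throughout the envelope's half-maximum width, trough power must stay below 0.8 times peak power, and peak power above 0.5 times the lower maximum. Events peaking above 500 Hz will also be excluded, because sharp artifacts can have troughs. These criteria do not remove slower oscillations.

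We will then review about 50 accepted events per participant, drawn from both regions, because the pooled fraction need not describe an individual. Where almost none peak below 80 Hz, the usual labels will stand.

Elsewhere, each low-peaking event will be examined, as it could be either a gamma burst or a true ripple accompanied by stronger slow activity. Confirmation as a slower oscillation will require several regular raw cycles longer than 12.5 ms, a low peak that survives correction against a nearby baseline, and no distinct peak above 80 Hz.

Our initial approach to the regional comparison will be to count confirmed slower events as gamma, reporting their rate per contact-minute alongside the ripple and fast ripple rates.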